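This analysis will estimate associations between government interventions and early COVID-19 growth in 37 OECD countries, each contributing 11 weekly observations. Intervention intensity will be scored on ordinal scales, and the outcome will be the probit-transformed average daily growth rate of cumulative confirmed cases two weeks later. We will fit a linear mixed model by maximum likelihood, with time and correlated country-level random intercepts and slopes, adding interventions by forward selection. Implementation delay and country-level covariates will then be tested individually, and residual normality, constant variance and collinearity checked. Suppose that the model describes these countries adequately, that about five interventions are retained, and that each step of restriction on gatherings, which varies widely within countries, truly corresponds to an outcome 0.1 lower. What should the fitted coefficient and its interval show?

The fitted coefficient for restrictions on gatherings should be close to −0.1 per step, with a 95% interval that is likely to be fairly narrow and to exclude zero. Its exact width will depend on the residual scatter and on how much the restrictions vary independently of time and the other retained interventions.

The precision comes from having 407 observations and wide variation within countries, which lets each country serve largely as its own comparison. As a rough illustration, a residual standard deviation of 0.25 and an independent spread in restriction scores of one step would give a standard error of about 0.012, and an interval of about −0.125 to −0.075.

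Maximum likelihood tends to underestimate variance components, because it makes no allowance for the degrees of freedom spent on fixed effects, so one might ask whether restricted maximum likelihood would give a different result. That matters when there are few countries or many fixed effects relative to the data. Here there are about seven fixed effects for 407 observations, and 37 countries inform the random effects. The variances will be low by roughly a few percent, and the standard error by roughly one or two percent. The coefficient depends on those variances only through the weighting of observations, so it will barely move. Neither change would alter the reading, and maximum likelihood is the appropriate method for comparing models with different fixed effects during selection. We will therefore report that fit.

The coefficient will be read on the probit scale. With the other interventions held constant, one further step of restriction corresponds to daily growth two weeks later of about 8.4% where it would otherwise be 10%, or about 4% where it would otherwise be 5%. We will report it as the adjusted association between tighter limits on gatherings and slower growth in confirmed cases.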